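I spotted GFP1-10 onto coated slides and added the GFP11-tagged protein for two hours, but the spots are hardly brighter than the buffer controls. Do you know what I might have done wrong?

My first guess is that the GFP1-10 was inactive, either before spotting or after drying on the slide. It's only marginally stable and aggregates easily. Two hours is also early, because the chromophore has to mature after the fragments bind, and a thin layer of protein gives little signal.

The quickest check is in solution. Mix about 2 to 5 µM GFP1-10 with 1 µM tagged protein in 50 mM Tris, pH 7.4, 100 mM NaCl and 10% glycerol. Alongside it, run GFP1-10 alone and, if you have it, GFP1-10 with GFP11 peptide or a proven tagged protein. Read at two hours and overnight, exciting near 488 nm and collecting near 510 to 520 nm.

If even the positive control stays dark, prepare fresh GFP1-10 and spin out aggregates before use. If only your protein fails, its tag is probably buried or clipped, so check it on a gel and consider a longer linker or the other terminus.

If the solution reaction works, the problem is on the slide. Spot at 0.5 to 1 mg/mL with 10% glycerol and keep the slide humid throughout. For NHS, epoxy or aldehyde coatings, exchange into phosphate or HEPES first, since Tris competes for coupling. Block with 1% BSA, then incubate overnight with 1 to 10 µM tagged protein.

On that slide, also spot intact GFP and some of your already green mixture. If these are dim before washing, check your imaging settings and the slide background, which is high in the green on nitrocellulose. If they disappear on washing, attachment is failing. If they stay bright while GFP1-10 remains dark, the surface is probably inactivating the fragment, and I'd tether it through biotin or a His tag on a PEG or hydrogel slide.

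Should that still fail, complement in solution and capture the product afterward, or immobilize the tagged protein and add GFP1-10 in excess, which keeps the fragile partner off the surface.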